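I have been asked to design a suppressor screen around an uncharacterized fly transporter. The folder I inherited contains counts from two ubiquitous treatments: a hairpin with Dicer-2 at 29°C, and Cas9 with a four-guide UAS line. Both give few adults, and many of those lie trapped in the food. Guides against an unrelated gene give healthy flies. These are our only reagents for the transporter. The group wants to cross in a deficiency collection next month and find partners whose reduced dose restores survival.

I should make a germline null and score it before starting the screen. Many unrelated insults leave flies weak, so the hairpin and guides could agree through separate artifacts, and I would spend months collecting suppressors of reagent toxicity. The healthy guide control cannot tell me what my own guides cut.

First I will compare knockdown at 25°C, at 29°C, and at 29°C with Dicer-2, alongside hairpins against dispensable genes. Sickness confined to the strongest condition, or shared across targets, would be suspect.

Meanwhile I will cross the guide line to nos-GAL4 with UAS-Cas9. A few dozen founders can give several deletions. I need two independent, sequenced alleles that remove essential coding sequence and shift the frame. I must also check whether the transporter lies inside another gene that cutting could disturb.

The deciding step is to score trans-heterozygous nulls at the temperature that produced the sickness. I will invert vials before eclosion so that immobile adults are not mistaken for developmental deaths, and compare counts with Mendelian expectations and control crosses.

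If the nulls are sick in the same way, I will seek rescue and build the screen. If they are normal, I will run each reagent in null and wild-type backgrounds. Genetic compensation predicts protected nulls, whereas sickness without a functional target indicates an artifact. With a treated flies and b siblings in the null background, and c and d in wild type, the odds ratio is (a/b)/(c/d). Its 95% interval is exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. A ratio well above one suggests protection, although a deletion could also protect by removing guide sites. Each answer covers only that reagent.

For now I will tell the group that the reagents cause sickness and that a requirement for the transporter is unconfirmed.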